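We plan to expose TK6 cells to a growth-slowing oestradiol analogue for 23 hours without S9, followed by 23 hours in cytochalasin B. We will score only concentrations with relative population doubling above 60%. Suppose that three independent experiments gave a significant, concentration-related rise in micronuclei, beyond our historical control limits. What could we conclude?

The common objection would be damage secondary to excessive toxicity, but your 60% cutoff keeps you within the accepted range.

You are also testing slowed cells on a schedule meant for healthy ones, and that can disguise delay as inactivity. Oestradiol itself can be missed after one day plus recovery, yet detected after 48 hours of exposure, probably because arrested cells need longer to divide in its presence.

That mistake requires a response that has not appeared by the deadline. Yours would already have appeared and met every criterion for a positive. A longer exposure might change its size, but could not undo it.

You could conclude that the analogue induces micronuclei in TK6 cells without metabolic activation. Report it as positive, stating the exposure time, with no extended arm.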